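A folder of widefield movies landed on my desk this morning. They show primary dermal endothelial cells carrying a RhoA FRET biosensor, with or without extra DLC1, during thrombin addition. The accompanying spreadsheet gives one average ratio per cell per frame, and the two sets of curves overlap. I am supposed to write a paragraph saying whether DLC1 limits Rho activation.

The averaging worries me. In endothelium, DLC1 can shut down the basal membrane response while overall RhoA activation continues. Whole-cell FRET probably dilutes such an effect. That is an inference without a direct comparison behind it, so I will check in matched cultures before writing anything negative.

I will replace the FRET probe with dT-2xrGBD, which is recruited to the cell's own Rho-GTP, and view the basal plane by total internal reflection fluorescence. I need GFP, GFP-DLC1 and catalytically dead DLC1 groups on fibronectin-coated glass, in at least three independent experiments.

Collecting one frame every 10 seconds, I will record for 3 minutes, add thrombin, and continue for 12. After subtracting background, I will normalize each footprint's mean intensity to its own prestimulus average and compare groups at 2 minutes. Contraction can alter this signal, so I will track outlines and check vehicle and an inert membrane marker.

If both controls climb and DLC1 does not, I can report basal Rho inhibition, though the sensor cannot tell me which isoform is involved.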